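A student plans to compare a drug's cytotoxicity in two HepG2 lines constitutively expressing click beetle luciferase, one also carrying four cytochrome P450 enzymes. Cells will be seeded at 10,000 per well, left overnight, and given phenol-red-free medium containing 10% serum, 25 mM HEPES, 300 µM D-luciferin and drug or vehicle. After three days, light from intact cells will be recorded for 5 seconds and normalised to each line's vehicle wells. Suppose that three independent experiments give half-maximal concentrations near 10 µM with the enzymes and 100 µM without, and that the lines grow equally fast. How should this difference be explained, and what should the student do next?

Light from these cells depends on the amount of active luciferase and its access to ATP, oxygen and luciferin. It therefore tracks living, metabolically competent cells, since dead ones lose ATP and stop making the enzyme. If the P450s had no effect on toxicity, the two normalised curves should roughly coincide. Equal growth rates remove one obvious alternative, and vehicle normalisation removes differences in baseline brightness.

The drug could dim the signal without harming cells by inhibiting luciferase or absorbing light. However, the parent drug should do that similarly in both lines. To explain a tenfold shift, the P450s would have to generate a metabolite that strongly suppresses the reporter while sparing the cells. That is possible, but nothing here points to it, and toxic metabolites are a more familiar outcome of P450 activity.

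Luciferin could also decline over three days, perhaps faster in the P450 line. Any such loss would occur in that line's vehicle wells too and largely cancel. It would need to be both large and strongly drug-dependent to move the midpoint tenfold, which is unlikely.

Finally, separately derived lines can differ in transport or stress defences. Modest differences in sensitivity are plausible, but a reproducible tenfold shift between equally fast-growing lines is more readily explained by the enzymes deliberately added.

The best explanation is that one or more of the P450s convert the drug into a more cytotoxic metabolite. The student should next repeat the curves in both lines with a broad P450 inhibitor, such as roughly 1 mM 1-aminobenzotriazole, normalising to inhibitor-only wells. The P450 line's midpoint should move towards 100 µM while the other changes little. Counting live cells in the same plates would confirm actual cell loss, and selective inhibitors or single-enzyme lines could then identify the responsible isoform.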